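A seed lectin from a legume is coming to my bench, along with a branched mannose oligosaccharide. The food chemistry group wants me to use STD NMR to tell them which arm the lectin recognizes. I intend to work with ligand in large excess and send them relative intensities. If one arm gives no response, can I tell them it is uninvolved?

First I must see that arm's signals stay sharp. Human galectin-4 broadens the internal galactose of linker-bearing lacto-N-neotetraose so badly that it gives no STD at 50-fold excess. Whether my lectin does anything similar needs checking.

I'll superimpose proton spectra of the sugar alone and at my STD ratio, without relaxation filtering, keeping buffer, temperature and field constant. If nothing broadens markedly and selectively, they get percentages. Otherwise the whole scale is suspect, and a reasonable substitute is descriptive. In that case I'll send them clear STD contacts and, separately, selectively broadened protons as probable participants.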